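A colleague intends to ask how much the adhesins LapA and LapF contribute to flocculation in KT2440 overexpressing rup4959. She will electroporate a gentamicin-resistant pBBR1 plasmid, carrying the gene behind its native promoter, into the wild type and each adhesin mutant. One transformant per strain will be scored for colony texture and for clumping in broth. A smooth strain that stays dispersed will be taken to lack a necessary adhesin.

The weak point is that one transformant stands for each genotype, with no evidence that its cyclase works. There are reports of some of these plasmids being rearranged in electroporated P. putida, with no such changes after conjugation. Nobody has shown that the rearrangements cause smoothness, but an inactive rup4959 does. Switching to kanamycin is no answer, as the reports cover both markers.

I would use mating, provided her vector is mobilizable. She should combine 0.75 mL each of overnight recipient, E. coli donor and pRK600 helper cultures, then pellet, rinse and resuspend them in 50 µL LB. After a night on a 0.45 µm filter at 30°C, the cells go into 10 mL M9 and onto nitrofurantoin (100 µg/mL) plus gentamicin (50–100 µg/mL).

Most importantly, any smooth strain needs its plasmid sequenced and then replaced. She should grow it without antibiotic, confirm loss in a sensitive colony by extraction, mate again, and score at least 50 streaks on selective LB after 48 hours at 30°C.

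I recommend running the flocculation assay on these verified strains and crediting an adhesin only where complementation restores clumping.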